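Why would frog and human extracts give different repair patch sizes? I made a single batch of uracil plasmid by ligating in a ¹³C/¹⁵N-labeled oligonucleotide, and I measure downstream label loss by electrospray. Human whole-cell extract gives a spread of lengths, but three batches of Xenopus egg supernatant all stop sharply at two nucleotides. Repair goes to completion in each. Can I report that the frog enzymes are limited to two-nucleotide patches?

You can't yet, because all those reactions used relaxed DNA, which is what ligation gives you. Egg extract is sensitive to this. Supercoil the plasmid and patches above two nucleotides can go from barely detectable to well over half. Human extract seems much less affected, so sharing one substrate doesn't make the comparison fair.

Take your cleaned-up circles and give half about three hours with gyrase and ATP at 37°C, carrying the remainder through a mock reaction. Phenol-extract and precipitate each, then confirm supercoiling on a gel containing chloroquine or no intercalator. Put both forms, with the lesion uncut, through both extracts, starting around 150 nM DNA and 1.5 µg/µl protein. Try another protein concentration too.

Also test a less GC-rich downstream sequence, which can lengthen patches, and a separate upstream-labeled substrate, since frog extract commonly removes a nucleotide or two there.

These effects have had little independent testing, so trust your own paired results. Without them, claim the cutoff only downstream of the lesion, for relaxed DNA with that sequence and extract concentration.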